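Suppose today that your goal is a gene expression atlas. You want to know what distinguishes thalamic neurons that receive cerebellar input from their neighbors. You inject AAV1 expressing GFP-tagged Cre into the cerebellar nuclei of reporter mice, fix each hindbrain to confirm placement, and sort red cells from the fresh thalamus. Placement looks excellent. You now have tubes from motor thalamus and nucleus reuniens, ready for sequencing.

Before you pay for those libraries, ask who gave the cells their Cre. The parabrachial nucleus wraps around the superior cerebellar peduncle, and virus can reach it, probably along that tract, while your injection still looks perfect. Infected neurons there can pass Cre to reuniens. A tiny dose turns a cell fully red, so your sorter cannot tell the difference, and replicates may all share the mistake.

So go back to the hindbrains. Search the whole parabrachial nucleus on the injected side, including the external lateral part. Hold the microscope settings fixed and compare its GFP with the injection core and with ventrolateral thalamus from an identically treated brain kept intact. Faint nuclei fit synaptic transfer. Nuclei rivaling the core suggest infection. Discard samples from substantially infected animals, and note lesser infection.

This is a rough test with little evidence behind it. Motor thalamus is an established target, so worry less about that tube. But mark the reuniens tube "input unresolved" until retrograde tracing, or another independent method, confirms a cerebellar source.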